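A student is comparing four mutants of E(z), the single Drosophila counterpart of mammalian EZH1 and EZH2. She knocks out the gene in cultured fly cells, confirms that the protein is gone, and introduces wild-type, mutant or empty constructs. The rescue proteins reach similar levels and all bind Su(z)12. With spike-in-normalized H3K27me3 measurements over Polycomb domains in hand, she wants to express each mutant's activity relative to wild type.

**1. Flies have only one enzyme of this family. Why does that matter for the baseline?**

It means that no paralog can take over the vacated PRC2 subunits. In mammalian cells, EZH1 can rise after EZH2 knockout and fall on rescue with active or inactive protein. Unrescued cells then appear to have extra background, and a catalytically dead rescue is the proper zero. Her cells lack that source of compensation, so the usual empty-construct zero is sound.

**2. How should she calculate the scores?**

She should sum the normalized signal over the same domains in every sample. Within each independent replicate, she then calculates 100 × (mutant − empty)/(wild type − empty) and reports the mean and spread. Wild-type rescue should resemble unedited cells if 100% is to mean normal activity.

**3. What can she conclude from a mutant that is low but reproducibly above zero?**

She can conclude that it retains partial activity in cells. Its expression and assembly are normal, and no related enzyme is available to supply the additional methylation.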